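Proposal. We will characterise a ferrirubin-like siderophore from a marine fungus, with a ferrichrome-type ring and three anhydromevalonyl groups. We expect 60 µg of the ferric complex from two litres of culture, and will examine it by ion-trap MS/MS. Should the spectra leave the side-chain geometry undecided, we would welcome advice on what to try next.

Review. The proposal examines only the metal-bound form. An uninformative spectrum of a complex doesn't exhaust MS/MS, because the ligand alone may follow quite different pathways. Ferrirubin and ferrirhodin fragment similarly with iron present, and I suspect that your compound and its isomer would too. You could end up degrading a scarce sample unnecessarily.

Try removing the iron from a portion with excess 8-hydroxyquinoline at 60 °C for 30 minutes. After five chloroform extractions, desalt the aqueous phase and fragment [M+H]⁺ at around 35% normalized collision energy. In the known pair, trans expels internal hydroxyornithine (130.074 Da) without losing any acyl group, whereas cis mostly drops acyl groups in steps of 112.052 Da. This unexplained rule rests on few compounds, so check that your pattern persists across energies, and obtain standards if it falls between the two.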